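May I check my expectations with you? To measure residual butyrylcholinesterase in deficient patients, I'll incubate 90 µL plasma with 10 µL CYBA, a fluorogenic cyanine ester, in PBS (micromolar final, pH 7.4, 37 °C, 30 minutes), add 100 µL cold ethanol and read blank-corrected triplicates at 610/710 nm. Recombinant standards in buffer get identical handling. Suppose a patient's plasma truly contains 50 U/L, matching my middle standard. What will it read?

For it to read 50 U/L, the enzyme must give the same signal in plasma as in buffer, so I'm wondering how much the plasma itself matters. Your reaction is 90% plasma, which means roughly 500 to 600 µM albumin against micromolar probe. Cyanines tend to bind albumin, so much of your substrate could be sequestered, slowing cleavage. Binding can also change the product's brightness.

Would the ethanol fix that? It may release some dye, but it can't restore lost turnover. At 50% it will also precipitate plasma proteins, adding turbidity and possibly trapping product. Your standards experience none of this, and subtracting a blank can't correct a changed calibration slope.

So you can't expect 50 U/L, however well the triplicates agree. My guess is that it will read low, but the direction and size need measuring by spiking known enzyme into plasma. To get the true value, use standard additions or prepare your standards in equally concentrated, butyrylcholinesterase-depleted plasma.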